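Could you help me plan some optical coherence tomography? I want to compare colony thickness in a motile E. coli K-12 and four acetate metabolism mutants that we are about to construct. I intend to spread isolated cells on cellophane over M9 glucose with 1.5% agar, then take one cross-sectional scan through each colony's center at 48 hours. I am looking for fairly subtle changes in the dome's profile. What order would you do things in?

Choose the genetic background first, and expect it to be ΔfliC, which lacks flagellin. One scan represents a colony only if the direction of the scan hardly matters. On membrane filters over 1.5% agar, single cells of at least one motile K-12 strain produce asymmetric colonies within 24 hours, despite the hard support. The same strain without fliC produces highly symmetric colonies. Whether this carries over to cellophane and your line is an open question, so I would work in this order.

1. Prepare separated founders. Keep an M9 culture in exponential phase, under OD600 0.6, dilute it enough for isolated colonies, and verify the spacing on the film by microscopy. Avoid dense drops, for which the deletion has no demonstrated benefit.

2. Include the filter format as a reference. Filter a small diluted aliquot onto a 5 mm PVDF disc with 0.45 µm pores. Incubate it at 37 °C on 8 mL of M9, 5 g/L glucose and 1.5% agar in a 35 mm dish. These conditions keep that ΔfliC strain reproducible for 72 hours.

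3. Grow around 20 colonies of your motile strain on cellophane. Compare roundness and size from above at 24 and 48 hours, since a single cross section can miss a bulge to one side.

4. If they are round and consistent, keep your present parent. If they are uneven, grow a matched ΔfliC strain in parallel and adopt it if it gives rounder colonies with less scatter.

5. Build all four mutants, and any later reporters, in the chosen parent, and use that parent as the control. Comparing ΔfliC mutants with a motile control would confuse flagellar effects with metabolic ones.

The deletion removes motility and one matrix component, which would rule it out for a project about flagella. Yours is about acetate, so start the cellophane pilot now and hold the four constructions until it has picked your parent.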